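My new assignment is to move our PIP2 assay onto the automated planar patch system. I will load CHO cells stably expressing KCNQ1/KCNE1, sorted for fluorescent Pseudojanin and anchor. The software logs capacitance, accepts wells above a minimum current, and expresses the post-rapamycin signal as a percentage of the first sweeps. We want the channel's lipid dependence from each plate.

That current filter has to go. These constructs nearly silence this channel before rapamycin, so I would reject the most affected cells, and percentages would conceal the loss. Labs disagree on this, so I will test our line. I will add dead-enzyme-plus-anchor wells with equal DNA and expression time, then compare drug-free pA/pF at one fixed delay after break-in. If densities agree, I will use percentages against those time-matched wells. If active wells start lower, I will report the shortfall and treat percentages as covering only what survived.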